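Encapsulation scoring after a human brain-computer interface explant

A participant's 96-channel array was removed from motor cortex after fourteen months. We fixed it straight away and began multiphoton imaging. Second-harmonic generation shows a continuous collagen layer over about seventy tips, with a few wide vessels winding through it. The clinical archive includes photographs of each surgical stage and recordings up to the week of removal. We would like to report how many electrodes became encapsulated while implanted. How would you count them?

Best answer: Most people would start by masking the vessels and counting every tip that still has collagen on it. That could be wrong for most of your array. The participant's own pia is collagenous throughout, and it can detach during explantation and settle over tips that had been recording inside cortex. Keep the vessels, because they let you test for this.

Finish tiling the full array before any cleaning, and review side projections for tissue on the base, shanks and tips. Then answer three questions.

**Was this tissue there before surgery?** Outline the vessel walls while looking toward the tips. Transfer the array's position and orientation from the placement photograph onto the photograph of untouched cortex. Overlay a mirror image of your outlines. Shared vessel courses indicate original pia. This rests on very limited visual evidence, and nobody can infer from it how common displacement is, so try wrong positions and angles to make sure they match less well.

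**Were the covered tips in cortex?** Pia could also cover tips that never went through it. Pull the waveforms from channels within the match. Large spikes favour successful insertion followed by displacement at removal, particularly if they are present near the end. Early sessions alone would miss an array slowly lifted by meningeal growth. Quiet channels remain ambiguous.

**Is there new tissue as well?** Pia and scar can coexist. Your prompt fixation allows nuclear staining, so look for densely cellular collagen that runs along the shanks from the base and has no clear vessels. Treat that appearance as suggestive.

Publish an electrode map of adherent tissue with three categories: pial, probably fibrotic and unresolved. Omit pial tissue from the encapsulation count, and show how the count changes when unresolved electrodes are included. Wherever you have no visible vessels to compare, the overlay cannot establish origin.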